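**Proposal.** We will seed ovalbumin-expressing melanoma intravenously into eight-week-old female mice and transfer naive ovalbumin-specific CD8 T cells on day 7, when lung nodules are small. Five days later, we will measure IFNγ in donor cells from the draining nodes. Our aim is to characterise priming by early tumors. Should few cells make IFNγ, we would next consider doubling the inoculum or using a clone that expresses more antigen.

**Review.** The fallback chooses a repair for the first step of a process after measuring only the last. An empty endpoint looks the same whether the process never began or stalled halfway, and more input may do nothing for a stall.

Here the first step is antigen recognition and the last is IFNγ production. You could take poor cytokine staining for antigen shortage and spend months supplying something the cells already have.

Small, established lung nodules can activate naive CD8 cells in tumor-free nodes while producing few IFNγ-positive effectors, even when the tumor is stable and noninvasive. The cause is unsettled and other laboratories' results are mixed, so test for this before changing the tumor.

Stain for CD69 at 24 hours after transfer, including unchallenged recipients as the baseline. In parallel mice, measure dye dilution and intracellular IFNγ at five days, after five hours of peptide restimulation. Add a day 1 transfer strictly as a positive control, since its strong response is probably an artifact of injection. If day 7 cells raise CD69 and divide but make little IFNγ, pursue incomplete differentiation. Increase the antigen only if CD69 also stays at baseline.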